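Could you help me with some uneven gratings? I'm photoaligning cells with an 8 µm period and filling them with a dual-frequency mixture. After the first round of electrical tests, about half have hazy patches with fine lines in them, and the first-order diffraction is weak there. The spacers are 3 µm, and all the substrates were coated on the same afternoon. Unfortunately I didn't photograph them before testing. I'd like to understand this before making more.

The lines are probably disclinations where the liquid crystal has stopped following the pattern. With a 3 µm gap and an 8 µm period, you're near the thickness at which a continuously rotating pattern tends to buckle out of plane. Small variations could therefore explain why only half fail.

Photograph a bad cell, heat it 10 °C above clearing, and cool at about 1 °C/min without a field.

- If the grating recovers, switching probably trapped the defects. Retest in small voltage steps with no DC offset, and ramp down slowly. A burst above the crossover frequency favours planar alignment, but can also create lines in patterned cells. If lines return, try sweeping slowly down through the crossover at about 8 Vrms, where director fluctuations can break them up, then hold below it and switch off. This may not work for your pattern, so recheck the lines and diffraction at zero field.
- If the patches return where the cell is thicker, suspect the gap, which can exceed the spacer size. Use 2 µm spacers or a longer period.
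- If they return in the same places regardless of thickness, suspect weak photoalignment. Use fresh, filtered solution, keep humidity low, and try a series of exposure doses. One afternoon's coatings can still vary.

For the next batch, I'd make a few cells at each of 2 and 3 µm, measure the empty gaps, fill in the isotropic phase, and photograph them before applying voltage. Keep blue light off rewritable layers.

Check the retardation before committing to thinner cells, because first-order efficiency peaks when birefringence times gap equals half your wavelength.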